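A yeast engineer would naturally assume that a promoter which drives strong expression on ethanol will do so whenever ethanol is the fuel. But ADH2 performs poorly when minimal-medium cultures reach ethanol by using up their glucose, perhaps because protein synthesis is limited by then. My note from this reading: the route into a condition can shape performance there.

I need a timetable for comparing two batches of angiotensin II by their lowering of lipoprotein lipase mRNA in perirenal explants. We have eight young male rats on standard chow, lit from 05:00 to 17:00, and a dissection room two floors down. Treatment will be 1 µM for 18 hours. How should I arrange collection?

The yeast's route is its glucose phase, and my tissue's is the rat's day so far. If that leaves the fat unresponsive, I could discard two good batches.

Yeast can't tell me the right hour. It happens that fat from fed rats responds when taken six or twelve hours after lights-on, but not at lights-on or mid-dark, probably reflecting its supply of the signal relay phospholipase C β4. Mid-morning is untested. I'll therefore begin euthanasia at 11:00, with the remaining rats following promptly. Chow stays available overnight and on the trip downstairs, and each rat's fat gets divided among vehicle and both batches.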